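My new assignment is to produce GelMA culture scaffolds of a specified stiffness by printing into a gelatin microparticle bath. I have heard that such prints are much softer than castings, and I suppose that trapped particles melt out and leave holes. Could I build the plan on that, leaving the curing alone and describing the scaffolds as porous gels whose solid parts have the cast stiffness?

That description would pass off a possible cause as fact. I can expect prints over ten times softer and about twice as swollen, but weaker curing, dilution or poorly fused filaments could explain the softness as well as pores could. I'll measure prints after bath removal beside same-batch castings, matching thickness, light exposure and rinsing. Some prints will get a longer cure, which I'll keep if it closes much of the gap. Meanwhile I'll plan for roughly one-fifteenth of the cast modulus, and I'll report the prints' own value without assigning a cause.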